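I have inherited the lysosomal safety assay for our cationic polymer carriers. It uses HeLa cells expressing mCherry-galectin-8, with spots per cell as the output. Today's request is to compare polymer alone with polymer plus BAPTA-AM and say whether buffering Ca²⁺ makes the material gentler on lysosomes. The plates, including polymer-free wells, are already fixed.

Fewer spots could mislead me. Galectin-8 recruitment can require local Ca²⁺ leakage, so chelation might hide continuing damage. That is unproven for polymers and overexpressed reporters, but I can check by staining these plates for galectin-3, whose recruitment survives chelation. I'll segment it independently, count positive compartments per cell, subtract each treatment's polymer-free mean and compare the differences. I'll score mCherry separately as a response. If only mCherry falls, I'll suspect failed recruitment. Since galectin-3 favours extensive damage, claims about protection or small lesions will need a preloaded dextran release assay.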